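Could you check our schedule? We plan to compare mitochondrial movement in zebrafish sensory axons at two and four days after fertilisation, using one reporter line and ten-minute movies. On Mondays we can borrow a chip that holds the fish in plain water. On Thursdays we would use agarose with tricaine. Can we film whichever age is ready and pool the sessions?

Some of your animals will be recorded under a drug, and a substance that makes living cells easier to observe can also change their behaviour. For example, antibody used to mark a protein leaving endothelial cells traps it at the exit. Combined with an actin inhibitor, it makes secretory granules fuse together far more often, and the inhibitor gets the credit.

Age could similarly get the credit for an effect of tricaine, especially if one age falls mostly on Thursdays. This is only a suspicion in fish, with no predictable direction. In C. elegans touch neurons, however, 3 mM levamisole roughly doubles the fraction of mitochondria moving, even in the same chip, while slowing anterograde movement. A paralytic can push two measures opposite ways.

Don't pool the sessions. Put both ages on Mondays if possible. If you need Thursdays, first compare chip alone, tricaine alone and both at each age, analysing fraction and speed separately. Then match dose and exposure across ages, and keep the tricaine recordings as their own dataset.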